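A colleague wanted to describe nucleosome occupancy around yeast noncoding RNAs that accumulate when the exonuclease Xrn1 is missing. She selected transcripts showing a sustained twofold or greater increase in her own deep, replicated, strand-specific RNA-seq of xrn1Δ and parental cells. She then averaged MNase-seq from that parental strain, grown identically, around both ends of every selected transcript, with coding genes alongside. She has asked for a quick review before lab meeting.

A rushed average can credit a class with a nucleosome dip that belongs to misassigned members. That risk arises when entries are inherited from other conditions or weaker measurements and may lack the response that defines the class. Here, each transcript was chosen for its response to Xrn1 loss in sensitive data from the matching background and growth conditions. There is no untested group to separate out, so another round of validation would add nothing. Her average over the complete set is appropriate, and she can present it as drawn.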